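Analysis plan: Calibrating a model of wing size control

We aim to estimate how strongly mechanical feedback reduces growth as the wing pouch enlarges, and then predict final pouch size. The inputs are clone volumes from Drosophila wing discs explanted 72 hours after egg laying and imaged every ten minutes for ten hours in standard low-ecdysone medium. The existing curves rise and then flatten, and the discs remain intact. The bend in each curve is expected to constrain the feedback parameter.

Fitting will wait until we know whether the flattening depends on the medium. Young discs may be poorly supported by this recipe, and the model would absorb any culture-induced slowdown as stronger feedback, predicting too small a pouch.

We will first culture sibling discs from dissection with vehicle or 8.3 ng/ml adenosine deaminase (ADA). This enzyme clears extracellular adenosine, which can suppress fly cell proliferation. Hormones will stay unchanged, and methoprene, reportedly unhelpful, will be excluded. Unimaged siblings will control for phototoxicity. The comparison is necessary because neither ADA's effect size nor its best dose is established.

Hourly volumes will be means of three consecutive frames, with rates calculated as ln(V₂/V₁)/(t₂ − t₁). The deciding outcomes will be late growth rates and mitotic counts, with discs as replicates.

If ADA extends growth, we will calibrate on supplemented cultures and drop the original plateau as evidence of feedback, without claiming that adenosine caused it. Otherwise, we will assess oxygenation, compression and insulin signalling. Size predictions will be checked against discs grown in larvae.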